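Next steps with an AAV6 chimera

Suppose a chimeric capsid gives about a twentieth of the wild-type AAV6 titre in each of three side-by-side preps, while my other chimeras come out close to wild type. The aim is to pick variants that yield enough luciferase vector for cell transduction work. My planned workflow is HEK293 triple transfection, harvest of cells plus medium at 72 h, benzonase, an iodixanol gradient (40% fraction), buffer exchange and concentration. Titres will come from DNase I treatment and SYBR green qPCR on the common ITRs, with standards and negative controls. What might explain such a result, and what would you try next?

The most likely explanation is that this chimera assembles poorly, packages genomes poorly or forms unstable particles. I would take the near-wild-type chimeras forward for transduction and set this one aside unless its sequence is especially valuable.

A twentyfold deficit in three parallel preps is far beyond ordinary preparation or qPCR scatter, and the other chimeras show that the workflow works. The swapped region may disrupt subunit contacts or the fivefold packaging pore, or alter the overlapping reading frame for assembly-activating protein. A cloning error or capsid-specific loss during purification is also possible.

Since qPCR counts protected genomes, the chimera could be making plenty of empty capsids. That would affect the explanation, but it would not change your choice. Empty particles deliver no luciferase, so packaged genomes are the appropriate measure of yield, and the ITR target is identical in every variant.

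If you want to rescue it, first sequence the plasmid, checking the rep, cap and assembly-activating protein frames. Then compare DNase-resistant genomes in crude harvest and purified material alongside wild type. A normal crude titre points to purification losses, such as aggregation. If the crude titre is already low, blot for VP1, VP2 and VP3, and try supplying assembly-activating protein separately or moving the swap boundaries.

For the variants that yield well, compare luciferase output in your target cells at equal genomes per cell.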